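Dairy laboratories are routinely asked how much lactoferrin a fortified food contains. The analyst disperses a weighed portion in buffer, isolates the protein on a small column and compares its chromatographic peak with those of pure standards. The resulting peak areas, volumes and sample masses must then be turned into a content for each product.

A peak represents only protein that was released and then captured by heparin. Therefore, measure what fraction of a known addition each product returns. Phosphate at pH 8 often suffices, although laboratories diverge, for untested reasons, on partially hydrolysed formula.

When recovery falls below 90%, substitute pH 6.0 phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. Contents under 100 mg/100 g may warrant two or three extractions. This urea permits binding, and the additives perform best together, declining towards pH 8. Evidence is limited to one laboratory, so recheck recovery.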